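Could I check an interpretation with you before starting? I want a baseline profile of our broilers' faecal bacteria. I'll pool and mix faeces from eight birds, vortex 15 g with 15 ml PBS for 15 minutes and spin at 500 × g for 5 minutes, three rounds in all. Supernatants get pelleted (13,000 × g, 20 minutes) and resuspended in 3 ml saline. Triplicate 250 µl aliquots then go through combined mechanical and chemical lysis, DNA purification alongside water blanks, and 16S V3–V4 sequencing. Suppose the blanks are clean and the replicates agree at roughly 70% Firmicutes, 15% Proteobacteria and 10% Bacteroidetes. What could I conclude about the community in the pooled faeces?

The material sequenced is the fraction of cells that detaches from faeces and stays suspended at 500 × g. Equating its profile with that of the faeces assumes that all taxa are recovered about equally, so that losses cancel when reads become percentages.

That is doubtful here. As a rough estimate, a single 1 µm cell settles less than a centimetre in water during this spin, whereas a clump a few micrometres across can settle several centimetres. A thick slurry slows both, but also traps cells in its bulky sediment. Chains, aggregates and bacteria attached to fibre or mucus, including many lactobacilli and clostridia, are therefore preferentially discarded. Three rounds of vigorous vortexing recover many loosely held cells, but repeat the same selection against firmly attached ones.

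The bias need not be extreme to matter. If Firmicutes were recovered half as efficiently as everything else, an observed 70% would correspond to about 82% in the starting material, and Proteobacteria would fall from 15% to about 9%. Such a difference is plausible, although its size and direction need measuring. For Firmicutes to be a minority, however, they would have to be favoured more than twofold, which seems unlikely.

The controls cannot reveal this loss. The triplicates are taken after separation, so they share its bias, while clean blanks only argue against contamination from extraction onwards.

The supported conclusion is that the recovered cell fraction reproducibly gives about 70% Firmicutes, 15% Proteobacteria and 10% Bacteroidetes by 16S reads. The pooled faeces are very probably Firmicutes-dominated too, but those percentages cannot be assigned to them. For a faecal baseline, roughly 200 mg portions of the mixed pool should be bead-beaten directly. If the washed preparation is needed, sequencing it alongside whole faeces and the discarded sediment would show how much it shifts the profile.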